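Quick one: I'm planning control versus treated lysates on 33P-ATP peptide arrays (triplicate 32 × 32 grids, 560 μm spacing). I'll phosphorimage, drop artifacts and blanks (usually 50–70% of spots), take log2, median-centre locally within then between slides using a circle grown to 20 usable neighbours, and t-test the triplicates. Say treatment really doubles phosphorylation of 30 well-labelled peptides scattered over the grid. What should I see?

You'll keep roughly 300–500 peptides, so your 30 responders make up 6–10% of them. Local centring could absorb the effect if they were clustered, but scattered, they contribute only one or two of each 20 neighbours, which barely moves a median. Being well labelled, they should also survive filtering.

You should see those 30 stand out at close to +1 log2, perhaps roughly 0.9 after centring, with the rest near zero. With tight triplicates, most or all will reach p < 0.05. Roughly 15–25 unchanged peptides will also pass that uncorrected threshold by chance, but generally with much smaller changes than your nearly twofold hits.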